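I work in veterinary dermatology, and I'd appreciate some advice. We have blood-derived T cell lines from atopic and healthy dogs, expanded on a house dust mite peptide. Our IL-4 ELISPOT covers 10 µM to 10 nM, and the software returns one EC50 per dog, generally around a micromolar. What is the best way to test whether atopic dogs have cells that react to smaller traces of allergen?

Carry the dilutions three logs further, to 10 pM. Cells that detect traces may be a small share of each line, leaving a shallow tail that your software's sigmoid ignores while the majority sets the EC50.

For every dog, find the smallest dose still yielding twice the medium-only spots, without subtracting them, and compare groups by Mann–Whitney. Atopic lines may simply make more IL-4 spots, so verify similar backgrounds and a tail that remains with each plateau set to 100%. This rests on limited human evidence, so check that your canine titrations reproduce.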